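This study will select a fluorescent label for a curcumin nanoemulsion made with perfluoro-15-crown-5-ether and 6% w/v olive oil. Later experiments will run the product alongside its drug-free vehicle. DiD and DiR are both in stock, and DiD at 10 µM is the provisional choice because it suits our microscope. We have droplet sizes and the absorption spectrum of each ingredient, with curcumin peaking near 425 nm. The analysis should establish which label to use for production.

Approving DiD from the spectra would wrongly treat product and vehicle as equally bright. Spectral distance excludes only direct absorption and resonance energy transfer, while drug and dye remain crowded together in a thin oil layer. We expect curcumin to dim DiD and leave DiR essentially unchanged, so DiR will be tested first. That expectation rests on little evidence, and our own measurements will decide.

For each dye, we will prepare independent batches with and without curcumin, holding oil, cosolvent and processing constant. Resuspended samples will be read in triplicate, neat and in twofold water dilutions to 1:16, at fixed gain. Settings will be 750/780 nm for DiR and 644/665 nm for DiD.

The primary outcome at each dilution will be R = (loaded − blank)/(drug-free − blank). A dye passes if R matches 1 within the variation between batches. Linearity will not count as a pass, because dilution leaves the droplets largely intact.

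If the microscope forces us to use a failing dye, each formulation will receive its own calibration. Any recipe change will trigger retesting.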